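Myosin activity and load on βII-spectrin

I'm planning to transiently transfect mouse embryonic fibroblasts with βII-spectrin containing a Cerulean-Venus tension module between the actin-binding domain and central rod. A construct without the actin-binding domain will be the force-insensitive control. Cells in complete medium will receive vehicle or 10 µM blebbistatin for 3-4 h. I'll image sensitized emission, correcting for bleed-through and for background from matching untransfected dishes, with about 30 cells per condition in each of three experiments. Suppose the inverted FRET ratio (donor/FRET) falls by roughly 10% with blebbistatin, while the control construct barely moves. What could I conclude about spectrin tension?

Let's start with the direction of the signal. A lower donor/FRET ratio means more energy transfer, which is what we expect when the module relaxes. So we need to ask what else could raise apparent FRET in the full-length sensor while sparing the control.

Could several hours of drug trigger proteolysis? Spectrin is a calpain and caspase substrate, so we should consider it. A cut between the fluorophores would abolish FRET and raise our ratio, the opposite of what we see. A cut elsewhere could unload an intact module and escape our control, but it would have to affect a substantial share of the loaded molecules. We have little reason to expect that from 10 µM blebbistatin for a few hours in complete medium, which fibroblasts generally tolerate well.

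Next, blebbistatin fluoresces under Cerulean excitation and becomes phototoxic in blue light. Added background could shift a ratio by 10% in dim cells, but our matching untransfected dishes should remove most of it, provided they also receive the drug. Any remainder should move a similarly bright control too, and it barely moves. Brief exposures of fresh fields leave little time for photodamage.

Finally, relaxed cells change shape, so might spectrin pack more closely and give FRET between molecules? Our control wouldn't fully capture this, because it doesn't assemble on actin. However, transfer needs neighbours within roughly 10 nm, and our tagged molecules are mixed with endogenous spectrin. This is probably a minor contribution, unless the effect appears only in the brightest cells.

We can therefore reasonably conclude that βII-spectrin carries tension that depends on myosin II activity and requires its actin-binding domain, and that blebbistatin reduces this load. The result is an average over sensor molecules. It doesn't mean that force fell by 10%, give us piconewtons without calibration, or show that myosin pulls on spectrin directly.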